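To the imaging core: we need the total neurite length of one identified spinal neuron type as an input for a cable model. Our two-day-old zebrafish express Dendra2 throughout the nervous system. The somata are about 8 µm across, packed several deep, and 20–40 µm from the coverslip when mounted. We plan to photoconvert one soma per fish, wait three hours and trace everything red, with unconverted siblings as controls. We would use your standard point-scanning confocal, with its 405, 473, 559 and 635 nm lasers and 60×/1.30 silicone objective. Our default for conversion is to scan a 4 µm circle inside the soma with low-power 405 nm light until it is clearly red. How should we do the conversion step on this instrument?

If only one soma converts, everything red belongs to it, and you get your length. But could you see a convincing red arbor that belongs to several cells? The circle fits inside the soma laterally, but 405 nm light converts by single-photon absorption above and below the focus too. The pinhole only hides that.

Your high aperture does spread the light quickly. Still, a soma directly above or below intercepts perhaps a quarter of the beam, so it could accumulate a tenth or a fifth as much red protein. Lowering the power and scanning longer won't improve that ratio. Three hours later, a neighbour's thick neurite could look like your cell's fine branch and inflate the total. Unconverted siblings wouldn't reveal that.

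So we want conversion that falls off faster with depth. Dendra2 also undergoes primed conversion, in which blue light creates a short-lived intermediate that red or near-infrared light then converts. Your 473 and 635 nm lines should be able to drive that, although 635 nm is less efficient than near-infrared. Because both beams are needed, conversion should favour their shared focus, and 20–40 µm is a comfortable depth for this objective. The beams do overlap outside the focus, though, and strong blue light can bleach or convert by itself, so I wouldn't assume perfect confinement.

I'd therefore leave the 405 off and scan your small circle at the soma's midplane with 473 and 635 nm simultaneously, keeping the blue low. First, tune the exposure in a few spare fish so that the pair gives enough red to fill the neurites to their tips while blue alone gives almost none. Then take a 559 nm stack through the neighbouring cells immediately after each conversion, and trace only the fish with a single red soma.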